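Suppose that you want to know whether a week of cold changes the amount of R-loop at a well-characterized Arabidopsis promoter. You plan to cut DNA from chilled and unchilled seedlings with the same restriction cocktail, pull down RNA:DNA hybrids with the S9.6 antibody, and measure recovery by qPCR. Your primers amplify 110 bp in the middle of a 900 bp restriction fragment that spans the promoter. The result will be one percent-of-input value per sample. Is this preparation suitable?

Ask what your final number depends on. The way you cut the DNA matters when you sequence the pulldown and interpret where each peak starts and stops. The antibody brings down a whole fragment even if the hybrid occupies only part of it, so most peak edges in a restriction-based map fall at restriction sites. For an Arabidopsis map with less of that bias, you would digest with mung bean nuclease and then sonicate.

But look at where these primers sit. Both are inside one fragment, and that fragment is the same in chilled and unchilled plants. You are measuring how much of it comes down. No boundary position enters that calculation, so changing the enzyme would solve a problem you don't have.

Digest both sets of DNA to completion and save an input aliquot from each. Immunoprecipitate the samples alongside RNase H-pretreated controls, which should lose the signal. Then compare percent of input across biological replicates, using the restriction cocktail just as you planned.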